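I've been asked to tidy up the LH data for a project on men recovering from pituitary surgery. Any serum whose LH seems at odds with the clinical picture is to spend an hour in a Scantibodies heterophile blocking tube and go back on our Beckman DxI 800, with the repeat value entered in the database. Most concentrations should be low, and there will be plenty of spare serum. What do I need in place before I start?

First I need evidence that the repeat deserves to replace the original. In children with suspect LH readings, these tubes at least double the DxI result in roughly a quarter of sera, occasionally tenfold to fortyfold, while the same treated sera barely move on a Roche Cobas e601. Men's sera might behave likewise, and a false rise would look like pituitary recovery.

So I'll take 12 to 15 low-LH leftovers, some clinically unremarkable, and measure each after an hour in a blocking tube and an hour in a plain tube. One control could easily miss something so patchy. If any serum repeatably doubles only with blocker, I'll stop treating blocked values as corrections.

For the questionable project samples, I'll measure untreated and treated aliquots on both the DxI and a Cobas, judging each man separately and allowing for the usual offset between methods. A blocked value that climbs well above the Cobas pair gets rejected. Even if my tube check is clean, no increased value goes into the database until the Cobas confirms it.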